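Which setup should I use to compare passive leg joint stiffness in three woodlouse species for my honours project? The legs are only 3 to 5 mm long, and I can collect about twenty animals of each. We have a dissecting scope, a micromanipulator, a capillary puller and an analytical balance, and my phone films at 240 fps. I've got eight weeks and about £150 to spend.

I'd use a pulled glass fibre on the micromanipulator as a force probe, filming its bending through the scope.

- Calibrate several fibres, 10 to 20 mm long, against an edge on the balance (1 mg is 9.81 µN). Choose one that deflects about as far as the leg moves.
- Glue down the proximal segment of a fresh leg and test under saline, always using the same joint and leg pair.
- Bend in 10 degree steps, holding each for 30 seconds. Stiffness is the slope of torque (force times perpendicular lever arm) against angle.

Buy a phone adapter, stage micrometer and cyanoacrylate gel. Allow two weeks for practice, four for measuring fifteen animals per species and two for analysis, with body size as a covariate. Filmed recoil is an easier fallback, but mixes stiffness with damping.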